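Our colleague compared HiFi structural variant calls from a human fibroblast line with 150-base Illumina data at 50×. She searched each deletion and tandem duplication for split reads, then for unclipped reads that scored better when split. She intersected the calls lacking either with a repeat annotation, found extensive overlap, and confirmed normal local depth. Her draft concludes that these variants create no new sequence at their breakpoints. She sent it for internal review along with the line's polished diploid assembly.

A junction yields supporting reads only if it is distinguishable from the reference and is sequenced well enough to show it. The draft tests neither condition. Annotated repeats often contain differing copies, and local depth includes erroneous reads and reads from other copies. Expect about three quarters of unsupported duplications, and a substantial minority of unsupported deletions, to have distinguishable junctions. I recommend this revision.

1. Reconstruct the variant alleles. Select calls at least 4 kb apart, partition long reads by allele, and build consensuses with 2 kb flanks. Accept only those with a single structural variant of the expected size, three or more closely matching spanning reads, and no residual variants on that haplotype. Take particular care here, as a wrong base can make a junction appear both novel and badly sequenced.

2. Score distinctiveness. Extract all 150-base windows crossing a breakpoint. Align them to the local reference with and without that one variant. Divide the number favoring the edited version by the total to obtain expected support.

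3. Measure clean coverage. Map the Illumina data to the reconstructed alleles and count breakpoint-crossing reads with no mismatch or indel. Use supported calls as the baseline, since errors reduce the roughly 25 reads expected at a heterozygous junction.

4. Tabulate the measures together for each variant type, and report the fraction in every class. Expected support under 0.3 fits the draft's explanation, though poor sequencing may coexist. Values of 0.5 or more with under about five clean reads suggest poor sequencing. Where both are high, review aligner and caller thresholds, as the score gains may be tiny.

5. Simulate reads of the same length and depth from the assembly and repeat the search. If sequencing is at fault, almost only variants with low expected support should remain unsupported.

The revised conclusion should cover only isolated, cleanly assembled variants and leave open whether dropout, base errors or mismapping caused the shortage.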